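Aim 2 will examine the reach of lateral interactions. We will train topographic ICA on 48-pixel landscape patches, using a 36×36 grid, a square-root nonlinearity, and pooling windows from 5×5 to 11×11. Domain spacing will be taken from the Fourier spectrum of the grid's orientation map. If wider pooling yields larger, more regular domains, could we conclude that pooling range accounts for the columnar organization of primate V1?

Reviewer's comment. This inference treats the surface on which units are sorted as though it were also a chart of what they sample. Sorting by similarity naturally produces patches. It doesn't ensure that each patch has its own territory, and where territories overlap, larger patches need not bring any more segregation.

Topographic ICA sorts by energy correlations, achieving only local retinotopy. A vertical domain and a faraway horizontal one may therefore view the same pixels, which smoothly retinotopic cortex would not allow. Expect orientations to remain scrambled across the image throughout your pooling range, although the evidence rests on a single image collection. The proposed trend could then credit pooling with explaining an organization that the model never attains.

The conclusion requires domains in visual space, so please remap every condition by fitted receptive-field center. Reject Gabor fits with mean absolute error above 12.5% of the filter's range, and leave the plots unsmoothed. With orientations grouped into four, five and six ranges, compute D = Σ p log(pB) for each group, where p is the fraction of centers in each of B bins and B roughly equals group size. Use 10,000 size-matched uniform random sets as the reference. Report typical or low D as evidence against primate-like organization. Reserve the spacing analysis for conditions where D is high relative to both that reference and orientations permuted among the centers.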